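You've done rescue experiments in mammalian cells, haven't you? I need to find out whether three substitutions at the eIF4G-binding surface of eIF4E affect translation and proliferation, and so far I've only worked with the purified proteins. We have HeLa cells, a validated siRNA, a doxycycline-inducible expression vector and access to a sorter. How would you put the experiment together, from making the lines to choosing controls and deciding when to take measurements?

I haven't done bench work myself, but I'd make stable inducible pools, knock down endogenous eIF4E and compare each mutant with wild type at near-endogenous levels.

Put four to six silent changes in the siRNA site, unless it targets a UTR, and add a small N-terminal tag so you can distinguish the two proteins on a blot. Make empty vector, wild type, your three mutants and W73A as a binding-defective control. Use lentivirus at an MOI around 0.3 if your vector allows, or transfect and select. With a linked fluorescent marker, sort every pool through the same narrow gate. Flp-In T-REx HeLa cells are better if expression proves hard to match.

Titrate doxycycline from 1 to 1,000 ng/ml in tetracycline-free serum, matching protein levels after knockdown, since excess protein can hide weak binding. Give each line control or eIF4E siRNA, with and without doxycycline. Induced cells with control siRNA reveal dominant effects.

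Induce when you transfect 10 to 20 nM siRNA, and refresh doxycycline every 48 hours. Pilot with empty vector and wild type, blotting at 48, 72 and 96 hours. You need a clear defect that wild type rescues. Cells tolerate substantial eIF4E loss, so aim for about 90% depletion, and switch to a degron or knockout under doxycycline cover if the defect is too small.

Measure translation at the earliest good depletion, usually 48 to 72 hours, before growth differences confound it. Use a 10 minute puromycin pulse at 5 µg/ml, with a cycloheximide control. Blot cyclin D1 or MYC too, as they can respond before bulk translation does. Count subconfluent cells daily through day five, retransfecting on day three, in three independent experiments.

Finally, run m7GTP pulldowns and blot for both eIF4G and 4E-BP1. They share that surface, so losing repressor binding could partly offset losing eIF4G.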